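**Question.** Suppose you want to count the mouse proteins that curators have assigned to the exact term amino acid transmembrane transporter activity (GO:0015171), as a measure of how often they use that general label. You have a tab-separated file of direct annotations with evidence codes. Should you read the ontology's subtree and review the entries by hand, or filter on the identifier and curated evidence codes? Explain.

**Model answer.** Retrieving proteins by an ontology term can import errors in the relationships between categories. For example, the 2025-03-16 GO release wrongly makes glutamate-gated ion channels (GO:0004970) an is_a descendant of this term. Correctly annotated channels then acquire a false transporter label unless the branch is pruned.

That requires annotations to be passed from child to parent, either during the query or beforehand. Here the file holds direct annotations and only one exact term is wanted, so no link is ever followed. Reviewing the subtree could not change the count.

Use the filter. Keep rows with GO:0015171 and curated evidence codes, exclude negated annotations as usual, and count the distinct proteins.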